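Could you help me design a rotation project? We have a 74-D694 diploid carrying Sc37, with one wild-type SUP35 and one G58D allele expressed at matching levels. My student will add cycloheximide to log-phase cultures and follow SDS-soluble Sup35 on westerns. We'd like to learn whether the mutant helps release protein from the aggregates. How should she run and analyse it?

Have her measure the wild-type Sc37 baseline first. Its soluble Sup35 falls during a chase, and G58D at 1:1 removes the decline, so looking only for an increase can miss the effect.

She should then chase three cultures together: wild type, mutant, and mutant with guanidine hydrochloride to inhibit Hsp104 (try 3 mM first). For each, divide the final soluble signal by the starting signal. The wild-type ratio is her benchmark. If the mutant's ratio is higher and guanidine reduces it, she should report indirect evidence of enhanced disassembly, even if that ratio never exceeds 1.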